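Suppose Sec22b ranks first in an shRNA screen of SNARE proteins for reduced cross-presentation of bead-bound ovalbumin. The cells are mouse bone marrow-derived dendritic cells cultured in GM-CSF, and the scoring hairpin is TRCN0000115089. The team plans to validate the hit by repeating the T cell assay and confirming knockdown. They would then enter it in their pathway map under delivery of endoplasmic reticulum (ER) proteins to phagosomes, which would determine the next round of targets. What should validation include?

Measure IRAP and syntaxin 6 against residual Sec22b, cell by cell, before assigning this hit to a pathway. The need follows from how the score arises.

1. A T cell response reflects everything the hairpin changes, so repeating it cannot identify a route.
2. In these cells, this hairpin almost eliminates peripheral staining for both of those storage endosome markers, while TAP and LAMP remain normal.
3. IRAP loss alone accelerates phagosome maturation and reduces cross-presentation despite normal ER delivery.
4. Either disturbance could therefore produce a low score.
5. Marker staining weakens as Sec22b falls, so individual cells reveal the relationship. Co-stain Sec22b with each marker in knockdown and non-targeting cultures, keep confocal settings identical and unsaturated, and plot marker against Sec22b. Expect marked loss in depleted cells.

Why does the staining fade? IRAP might be misrouted at the ER-Golgi intermediate compartment and degraded, or the hairpin might act off target. Both possibilities leave the score ambiguous, so the decision is the same. List the hit as a knockdown effect, and require independent evidence before choosing further targets on the basis of ER delivery.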